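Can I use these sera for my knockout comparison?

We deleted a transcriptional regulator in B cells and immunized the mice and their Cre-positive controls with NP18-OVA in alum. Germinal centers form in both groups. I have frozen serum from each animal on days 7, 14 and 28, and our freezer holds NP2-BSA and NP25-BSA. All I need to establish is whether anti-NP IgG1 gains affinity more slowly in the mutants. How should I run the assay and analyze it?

Measure every serum on both NP2-BSA and NP25-BSA, side by side. The sparse coat mainly captures high-affinity antibody, whereas the dense coat captures both high- and low-affinity antibody, so their ratio tracks maturation.

1. Coat ELISA plates with each reagent at the same protein concentration, then wash and block.
2. Add serial dilutions of each serum. Spread the genotypes across plates, and include blanks and a pooled late immune serum on every plate as a reference. Use wells coated with plain BSA to check background.
3. Wash, detect with enzyme-linked anti-mouse IgG1, wash again and develop all plates alike.
4. Calculate titers against the reference, using dilutions that fall on the responsive part of the curve. Saturated wells can make different sera look identical.
5. Divide the NP2 titer by the NP25 titer for each mouse at each bleed. Flag early samples below detection, since they cannot give a reliable ratio.
6. Compare the rise in log ratio between genotypes with a model that accounts for repeated bleeds. Show both titers too, so readers can distinguish less antibody from lower affinity.

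Your immunogen is fine for this. Heavy haptenation becomes a problem when someone wants to know how NP-specific cells compete with carrier-specific cells. NP binders then crowd out OVA binders so thoroughly that a gene's effect on dominance can disappear. In that case, you would lower the density until both populations coexist, stain for both, and compare their ratio under two conjugates with opposite winners.

Your question is about affinity within the anti-NP response, for which NP18-OVA remains a suitable choice. Go ahead with the sera you have. A slower rise in the mutants would support impaired maturation of serum anti-NP IgG1, though it would not identify the cellular mechanism.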